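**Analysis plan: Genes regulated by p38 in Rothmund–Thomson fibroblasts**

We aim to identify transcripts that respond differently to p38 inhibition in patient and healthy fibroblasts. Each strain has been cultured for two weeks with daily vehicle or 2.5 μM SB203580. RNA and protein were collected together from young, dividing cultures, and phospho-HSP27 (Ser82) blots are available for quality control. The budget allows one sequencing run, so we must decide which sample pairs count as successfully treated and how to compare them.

Phospho-HSP27 signals arise at the end of a relay in which p38 activates MK2 and MK2 phosphorylates Ser82. Other kinases can also modify that site. In Rothmund–Thomson fibroblasts the signal can remain at full strength during effective treatment, even as it declines in healthy cells. Selecting samples on that basis could discard the very patient cultures we need, so eligibility will rest on MK2.

1. We will blot every vehicle and drug pair for total MK2, with clear resolution at 45–50 kDa and a loading control that migrates elsewhere.

2. We will locate the slower, activated band using cells exposed to 30 μM anisomycin for 45 minutes. Its collapse after phosphatase treatment will distinguish it from an isoform.

3. A pair will qualify when vehicle gives a doublet and the treated sample retains only the lower band. We will tabulate upper/(upper + lower) intensity descriptively, because there is no validated threshold.

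4. Pairs lacking a vehicle doublet will be held as inconclusive. If the upper band survives treatment, we will check the compound and dosing and repeat the culture.

5. Persistent phospho-HSP27, assessed against total HSP27, will neither exclude a qualifying pair nor prompt a higher dose. We will note it as probably independent of MK2. Phospho-p38 will play no part in selection, because inhibited p38 can still be phosphorylated.

6. We will sequence qualifying pairs, estimate the drug response within each strain, and compare those responses between patient and healthy groups. Hits will be called SB203580-responsive, since confirming inhibition does not exclude off-target effects.

Support for the mismatch between HSP27 and MK2 is limited and qualitative, so we will report whether the two agree in each strain. We will not attribute any disagreement to RECQL4 deficiency or to a particular kinase.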